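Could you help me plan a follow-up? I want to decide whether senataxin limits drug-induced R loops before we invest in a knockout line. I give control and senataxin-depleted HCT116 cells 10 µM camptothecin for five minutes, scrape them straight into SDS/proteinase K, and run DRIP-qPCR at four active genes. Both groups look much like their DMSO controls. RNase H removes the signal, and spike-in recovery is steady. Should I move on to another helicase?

The detail that matters is that your cells go straight from camptothecin into SDS. At that moment, topoisomerase I is covalently attached to cleaved DNA near the induced hybrids. Denaturing it makes those nicks permanent, and the hybrids probably unwind during extraction. Brief gains can vanish and lasting ones can shrink, taking any senataxin effect with them. DMSO samples have few such nicks, and neither of your quality controls detects this loss. Keep senataxin on your list and repeat as follows.

1. Treat both groups with drug or DMSO as before, in independent replicates.
2. At five minutes, aspirate, rinse with prewarmed PBS, and incubate in drug-free medium at 37°C for 15 minutes. This allows resealing and is the change that counts most. Stagger dishes to keep the interval equal.
3. Aspirate, add room-temperature SDS/proteinase K, and scrape.
4. Extract as usual, add your hybrid spike-in before immunoprecipitation, and retain the RNase H control.
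5. Divide locus percent input by spike-in percent input. Calculate drug over DMSO within each group, then compare those ratios between groups.
6. Include immediately lysed dishes. Recovery should give larger gains.
7. Check resealing in parallel dishes from both groups. Lyse in 1% SDS without proteinase K, sonicate, and precipitate on ice with 0.1 volume of 2.5 M KCl. Wash and deproteinize the pellet, then quantify your four genes. If enrichment remains after recovery, test further intervals and take the shortest that approaches baseline, since hybrids can decay too.
8. Crosslink separate cells at the end of the pulse for R-ChIP, using catalytically inactive RNase H1, to confirm that the gains preceded washout.

These checks matter because the mechanism is inferred and 15 minutes is only a starting point. Report both pulse and recovery times. Since senataxin could also affect clearance during recovery, rely on R-ChIP for claims about the five-minute mark itself.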